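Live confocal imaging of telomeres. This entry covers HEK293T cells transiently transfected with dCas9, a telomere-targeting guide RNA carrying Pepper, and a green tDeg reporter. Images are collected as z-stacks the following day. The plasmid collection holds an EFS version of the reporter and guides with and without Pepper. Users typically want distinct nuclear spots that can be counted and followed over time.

The usual shortcut is to take the EFS plasmid and adjust the display until spots appear. However, EFS can apparently outpace reporter degradation, and the resulting haze hides faint foci.

1. Build UbC and miniCMV versions first. This matters most, because unbound reporter disappears only at sufficiently low expression, while too little expression limits signal.
2. Test each with and without Pepper at your imaging time, keeping aptamer expression comparable so that differences reflect the promoter.
3. Check switching by cytometry with circular Pepper. Divide the mean with Pepper by the mean without, recording any autofluorescence subtraction because it raises the ratio. Expect around tenfold from UbC and only twofold from EFS.
4. Choose the highest ratio with a nearly dark control and usable signal, then confirm it on the confocal. The ranking rests on limited evidence and may shift with your design.
5. Add an N-terminal nuclear localization signal, which helps reveal more foci while preserving switching.
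6. If spots remain faint, use a twelve-unit split-GFP design. Brighter molecules add signal without requiring a stronger promoter.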